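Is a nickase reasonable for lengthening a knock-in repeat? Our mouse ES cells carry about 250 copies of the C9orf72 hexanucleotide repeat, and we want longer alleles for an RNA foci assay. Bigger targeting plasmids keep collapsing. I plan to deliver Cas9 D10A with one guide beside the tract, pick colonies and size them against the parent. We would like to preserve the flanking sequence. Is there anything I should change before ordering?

Your plan is reasonable, so order the nickase. The choice of enzyme becomes a problem at triplet repeats such as FXN and TCF4. There, a nick may yield no expansions, and an adjacent double-strand break from wild-type Cas9 is the better starting point.

You have the C9orf72 hexanucleotide repeat, where nicking does produce expansions, and gains outnumber contractions by several to one. Cutting this repeat often causes contractions and deletions and usually leaves small indels at the cut, which works against your wish to preserve the flanks.

Place the guide in unique sequence close to the tract, and try each side separately if you can. Subclone untreated cells too. Screen by PCR beside parental DNA, without scoring missing products as gains. Confirm length, purity and mosaicism with long reads, and sequence both flanks of the clones you keep.

Labs have had mixed results, so this may not hold in every line. Use your first plate to check that gains appear and to decide how many more colonies to pick.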